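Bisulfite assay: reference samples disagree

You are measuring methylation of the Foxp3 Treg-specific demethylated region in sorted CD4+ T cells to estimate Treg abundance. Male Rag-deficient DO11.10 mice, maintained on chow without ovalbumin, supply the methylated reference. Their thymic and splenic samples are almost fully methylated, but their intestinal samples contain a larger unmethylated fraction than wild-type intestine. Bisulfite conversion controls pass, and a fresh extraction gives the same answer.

Likely cause: The assay may be detecting real Tregs. In this strain, the Foxp3+ share of gut CD4+ T cells can surpass wild type without ovalbumin, even with essentially none in the thymus and very few in the spleen. These cells can be as demethylated as thymic Tregs, so repeating the chemistry will not remove the signal.

What to do:

1. Split fresh suspensions from each tissue of untreated mice between methylation analysis and Foxp3 staining. Record cell numbers as well as frequencies.
2. Confirm the transgenic receptor on Foxp3+ cells with the KJ1-26 antibody, and verify that the thymus lacks them. Neither demethylation, Helios nor Neuropilin-1 establishes thymic origin.
3. Repeat in animals given purified casein diet from before weaning. Expect a smaller but persistent signal.
4. Use fully methylated control DNA as the technical reference. Give every experimental sample an untreated biological baseline matched for tissue and diet.

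Limits: The evidence is sparse, and not every laboratory finds this population. Let the staining establish whether your animals have it.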